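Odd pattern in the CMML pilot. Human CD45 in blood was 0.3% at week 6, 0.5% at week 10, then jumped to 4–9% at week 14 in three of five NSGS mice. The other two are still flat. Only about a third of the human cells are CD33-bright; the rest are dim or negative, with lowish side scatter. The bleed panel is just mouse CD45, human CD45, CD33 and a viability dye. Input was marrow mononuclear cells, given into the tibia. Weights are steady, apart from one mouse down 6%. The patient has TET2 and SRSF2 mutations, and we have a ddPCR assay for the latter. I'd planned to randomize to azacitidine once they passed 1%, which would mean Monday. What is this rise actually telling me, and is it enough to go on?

My best bet is that much of the rise is human T cells, and I wouldn't randomize on it yet. Marrow mononuclear cells carry T cells, and a late jump in CD33-negative, low-scatter cells fits their expansion. Steady weights don't exclude early GVHD.

Rebleed all five before Monday, adding CD3, CD19, CD14 and ideally CD34. That should separate the possibilities:

- If the cells are CD3-positive, it is T cell expansion, which can both cause GVHD and suppress the CMML.
- If they are CD19-positive, consider normal B cell output or an EBV-driven proliferation. Light chain restriction or a large spleen would favor the latter.
- If they are negative for both and CD33-dim, they may be immature CMML cells, particularly if CD34-positive.

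The CD33-bright third amounts to roughly 1.3 to 3% of blood, so you may have real CMML as well. Run the SRSF2 ddPCR on sorted CD33-positive and CD33-negative human cells, after checking that the assay ignores mouse DNA. A heterozygous mutation near 50% allele fraction means nearly all those cells are clonal. If you can't sort, a bulk result around 15% would fit only the bright third being CMML. Marrow aspirates will give you more cells and may reveal engraftment in the two flat mice.

I'd enroll on human CD33-positive cells above 1% on two bleeds, with the mutation confirmed and negligible T cells. Azacitidine also suppresses GVHD, so a fall in total human CD45 could masquerade as a response. Even if all three qualify, they are better used for tolerability or paired before-and-after measurements than a randomized comparison.

Meanwhile, weigh the mouse that is down 6% daily and watch for hunching, fur loss and pallor, since NSGS mice can also develop an inflammatory anemia. If T cells dominate, bank CD3-depleted marrow, and start the next cohort with CD3-depleted or CD34-selected cells. OKT3 pretreatment is another option, but with weakly engrafting AML it can control T cells less well in bone than by vein. That varies between labs and may not apply to CMML, so if you use it, pilot both routes and keep CD3 in every bleed.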